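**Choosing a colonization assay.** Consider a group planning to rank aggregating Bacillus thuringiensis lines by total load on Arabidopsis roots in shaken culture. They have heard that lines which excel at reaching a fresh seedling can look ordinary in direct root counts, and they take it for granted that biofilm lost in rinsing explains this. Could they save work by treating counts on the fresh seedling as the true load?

They cannot. Rinsing can strip most of a thick biofilm, but that is only one possible explanation for the mismatch. Spreading also requires departure and renewed growth, and these lines may just attach loosely and disperse well.

Instead, image roots before lifting and after gentle, uniform rinsing. Disperse and plate the roots and everything shed, subtracting free-cell carryover estimated from plated culture liquid. If unequal losses alter the ranking, first try ranking on root plus corrected rinse counts. Report colonization of the fresh seedling separately, as spread.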